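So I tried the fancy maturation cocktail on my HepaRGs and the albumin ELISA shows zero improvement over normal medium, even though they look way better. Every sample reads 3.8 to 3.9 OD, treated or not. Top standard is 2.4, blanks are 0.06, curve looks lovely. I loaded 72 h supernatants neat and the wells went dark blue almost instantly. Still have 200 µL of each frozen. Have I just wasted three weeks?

No, your three weeks are very probably safe in the freezer. The ELISA is saturated: 3.8 to 3.9 is far above your top standard and about the limit of the reader, so very different albumin concentrations would all look identical. Your blanks and curve say the assay works, and neat 72 h HepaRG supernatant routinely needs substantial dilution. You can't extrapolate from this plate, but 200 µL is plenty for a rerun.

1. Thaw the samples on ice, mix, spin briefly and aliquot so that you avoid repeated freezing and thawing.
2. Find the range on a couple of strips, using one control and one treated sample at 1:10, 1:100, 1:1,000 and 1:10,000 in kit diluent. Serial transfers of 25 µL into 225 µL leave enough for 100 µL duplicates.
3. Include both unused media, neat and diluted, alongside the standards. Your blanks won't reveal human albumin in a supplement or cross-reaction with bovine albumin if they were only diluent.
4. Run all the samples in duplicate at two dilutions that land near the middle of the curve. Keep the normal development time, since stopping early won't fix saturated antibodies. The dilution-corrected values should agree within about 20%, and if they don't, dilute further.
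5. Subtract the matching medium background, then use the culture volume and collection time to calculate albumin per day. Normalize to cell number, DNA or protein if you have it, because the cocktail may change how many cells there are.

If the unused medium also reads very high, check its ingredients. Bovine cross-reactivity calls for a human-specific kit, whereas added human albumin means collecting again in albumin-free medium or measuring albumin mRNA.

Should the groups still match once they're on the curve, the cocktail may yet have worked. Differentiated HepaRGs already make plenty of albumin, and CYP3A4 activity is often a more telling measure of maturation, so keep any remaining cultures going until you have the rerun.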